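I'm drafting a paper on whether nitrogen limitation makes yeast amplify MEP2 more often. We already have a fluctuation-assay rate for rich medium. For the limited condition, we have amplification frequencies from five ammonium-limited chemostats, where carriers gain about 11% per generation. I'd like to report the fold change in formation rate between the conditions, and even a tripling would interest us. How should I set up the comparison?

Sweep timing in a chemostat reflects the vessel's growth dynamics as well as the formation rate. Wright–Fisher fits omit those dynamics and, at your selection strength, can inflate the rate three- to fivefold while fitting well. That alone could produce your tripling.

Fit each trajectory with a stochastic chemostat simulation that starts at inoculation and includes ammonium-dependent division, washout and competing beneficial mutants. Divide that rate by your rich-medium rate, propagating both uncertainties. Because the chemostat estimate still depends on the model, seek a direct measurement before claiming that limitation induces amplification.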